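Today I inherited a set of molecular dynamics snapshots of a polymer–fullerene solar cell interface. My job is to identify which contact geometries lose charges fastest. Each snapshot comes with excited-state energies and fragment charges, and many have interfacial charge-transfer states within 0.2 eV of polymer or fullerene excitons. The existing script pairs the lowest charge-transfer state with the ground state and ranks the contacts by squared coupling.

I worry that this ranking could reflect exciton mixing as much as charge loss. Two-state fragment charge difference multiplies the transition charge difference by the energy gap, so a remote ground state enlarges any contamination. Some recombination couplings might be 30 to 100 times too big while others hold, which would scramble the order. Separation couplings should be steadier, within roughly a factor of three either way. Keeping only fairly pure charge-transfer states won't protect me, and neither will a uniform rescaling.

I'll switch to the multistate version. For each snapshot, I'll diagonalize the donor-minus-acceptor charge matrix spanning the ground state, low-lying bright and dark excitons, and charge-transfer states. Eigenvalues around 0 mark neutral states, and those around ±2 mark transferred charge. I'll carry the Hamiltonian into that basis, rediagonalize within those groups, and collect the couplings between them.

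Not every group finds such inflation, so I'll first run both versions on several contrasting contacts, adding higher states until the recombination values level off. That will show how much it matters for this blend.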